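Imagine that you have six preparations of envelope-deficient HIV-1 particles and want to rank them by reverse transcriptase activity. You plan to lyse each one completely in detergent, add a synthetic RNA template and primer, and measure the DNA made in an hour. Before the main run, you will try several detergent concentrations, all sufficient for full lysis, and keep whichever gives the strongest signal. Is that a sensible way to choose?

Yes, it is. Choosing by signal becomes risky when melittin-permeabilized particles copy their own genome and you read the result as capsid stability. There, doses below about 2.5 µg/mL can permit late DNA synthesis without the capsid stabilizer IP6 being added, so you compare reactions with and without it. But look at what is in our tube. The particles are fully lysed, and the enzyme works on a template we supplied. This synthesis needs no intact capsid. Take the detergent concentration with the best yield, stay within the assay's linear range, and rank the six preparations.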